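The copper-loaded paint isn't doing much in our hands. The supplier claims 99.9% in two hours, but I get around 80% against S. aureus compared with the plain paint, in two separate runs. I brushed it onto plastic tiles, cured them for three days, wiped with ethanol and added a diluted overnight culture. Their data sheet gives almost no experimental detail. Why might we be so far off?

My best bet is that your test conditions differ from theirs. You have 0.7 log of kill against their 3, and method alone can produce that gap. I'd consider these causes, in order:

- Broth carried over with the culture binds copper and protects the cells. Wash them twice and resuspend in 1/500 nutrient broth at about 6 × 10^5 CFU/mL.
- A standing drop keeps most cells away from the paint. Follow the ISO 22196 layout, with 0.4 mL under a 40 mm square of sterile film on a 50 mm tile, at 35 °C and above 90% humidity.
- The ethanol wipe may alter the binder or remove available copper. Skip it, keep the tiles covered, and check an uninoculated one for contamination.
- There may be too little copper at the surface, since the particles settle in the tin. Stir thoroughly, apply two even coats and allow the full specified cure, or a week if none is given.
- The plain paint may contain a preservative that kills S. aureus, shrinking the apparent difference. Include bare plastic and time-zero counts to check.

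You can separate most of these in one run. Test wiped and unwiped copper paint with both your current inoculum and washed cells, all under film. Use triplicates at 2 and 24 hours, with plain paint, bare plastic and clean copper sheet as controls. Recover into 10 mL of Dey-Engley broth so that killing stops on time.

If you've been counting with contact plates, that could itself explain much of the gap. They can make copper look far less effective than the liquid recovery used in standard tests, probably because injured cells revive on the gel. Your paint may or may not behave this way, so compare both methods on separate tiles.

If copper sheet also performs poorly, the assay conditions are the problem. If the sheet works and the paint only catches up at 24 hours, the paint releases copper slowly. If it stays weak, try fresh tiles from another batch.

Meanwhile, ask the supplier for the full test report and a panel they coated themselves. "99.9% in two hours" echoes US EPA copper testing, which uses a small, thinly spread inoculum left to dry at room temperature, so try that too. If their panel fails under their own method, you have good grounds to challenge the claim.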